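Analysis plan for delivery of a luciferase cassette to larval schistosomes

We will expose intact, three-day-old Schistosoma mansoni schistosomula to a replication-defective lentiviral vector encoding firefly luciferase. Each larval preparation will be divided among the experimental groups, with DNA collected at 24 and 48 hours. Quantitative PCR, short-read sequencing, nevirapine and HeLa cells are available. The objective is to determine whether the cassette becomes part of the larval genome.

Decision rule. We will conclude that transduction occurred if heat inactivation abolishes the signal and authentic vector–genome junctions are recovered. Suppression by an antiretroviral will not be required. These larvae can retain their full provirus signal under such drugs, including ones active without metabolism, so that requirement would risk a false negative.

Primary comparison. Larvae will receive DNase-treated vector, either active or incubated at 65°C for two hours, at matched doses. Early and late cDNA will be quantified at both harvests and must be close to background in the inactivated group.

Provirus estimate. Two independent anchor sets will be used to preamplify DNA between the vector and abundant host retrotransposons. After vector-specific qPCR, we will calculate relative provirus = preamplified copies / copies in equally diluted, unamplified DNA. The active group must clearly exceed the inactivated group.

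Junction calling. Eligible reads will contain the vector end and at least 30 uniquely aligned host bases at mapping quality 30. Duplicates will be discarded, and sites within 250 bases will be combined.

Integrase signature. Junctions with host DNA immediately following the terminal CA of the long terminal repeat will be reported separately. We anticipate a few percent to roughly one in seven. Because the remainder may include recombination or library artifacts, total signal will not be presented as intact provirus.

Exploratory analysis. An additional group will receive 25 μM nevirapine for 24 hours before exposure. We expect a treated-to-untreated ratio near or above one. That expectation rests on sparse evidence and allows for modest inhibition, so the ratio will be reported with its uncertainty. The same stocks will be tested in HeLa cells, where inhibition verifies the reagents without demonstrating activity inside worms.

Limits. Heat-resistant signal or missing junctions will prompt investigation of plasmid carryover and unintegrated DNA. Heat sensitivity alone cannot rule out particle-delivered DNA, and luciferase expression will require separate measurement.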